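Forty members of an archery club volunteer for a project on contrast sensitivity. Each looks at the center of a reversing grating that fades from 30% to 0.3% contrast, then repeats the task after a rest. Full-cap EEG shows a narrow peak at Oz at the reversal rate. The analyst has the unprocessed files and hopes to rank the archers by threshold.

1. Why might the reference that gives a larger response give a less stable ranking?

A threshold marks where the response sinks into noise. Whole-head referencing keeps the peak large, but also retains ongoing activity shared across the back of the head and can introduce distant muscle signals. Faint steps then pass or fail partly by chance.

2. What should the analyst do instead?

He should first interpolate bad electrodes, then use the mean of Oz, O1, O2, POz and Iz as the reference for all channels. This Laplacian-like subtraction sacrifices some of a narrow peak but can remove a greater share of the background. For each archer, he should compute z against nearby frequencies and choose the channel with the highest average z across the stronger contrasts. Descending the sweep, he marks the final nonsignificant step preceded by at least three of four steps above 2.33.

3. What would justify trusting the new ranking?

It should repeat across the rest break better than the whole-head ranking does, which needs checking because supporting evidence is sparse. Even then, stability across days needs another visit, and claims about what archers actually perceive need behavioral validation.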